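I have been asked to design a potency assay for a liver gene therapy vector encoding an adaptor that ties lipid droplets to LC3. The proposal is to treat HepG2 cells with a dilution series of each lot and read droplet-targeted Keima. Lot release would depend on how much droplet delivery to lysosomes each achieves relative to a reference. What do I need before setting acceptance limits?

Keima will probably undercount delivery here. Tethering in these cells weakens lysosomal acidity signals, and it also pushes triglyceride out through lysosomal exocytosis. Across the dilution series, I need live images of Keima, neutral lipid and tagged LAMP1, giving me the share of fully enclosed droplets that Keima detects. If it misses many, I will first try scoring enclosure itself. Exported cargo escapes both scores, so I also need cellular and medium triglyceride. I will set delivery limits on Keima alone only if it catches nearly all enclosed droplets at every dose and export is negligible.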